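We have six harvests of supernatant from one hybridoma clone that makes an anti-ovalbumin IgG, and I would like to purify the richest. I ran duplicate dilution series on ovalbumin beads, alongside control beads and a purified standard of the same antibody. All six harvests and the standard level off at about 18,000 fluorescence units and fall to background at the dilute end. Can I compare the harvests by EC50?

Yes, you can. EC50 becomes misleading when samples plateau at very different heights, as polyclonal plasmas can, because each midpoint is then defined against a different maximum. Such data call for a readout that keeps height. Your harvests contain the same monoclonal antibody and reach the same plateau, so concentration shows up as a sideways shift, which is exactly what EC50 measures.

Subtract the control-bead readings and fit

signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope),

with d as the reciprocal dilution. Share Top and Bottom across the curves, and share the slope too if the curves are parallel. Check the residuals and the agreement between duplicates as you normally would.

The harvest with the largest EC50 is the most concentrated, since it takes the most dilution to halve its signal. For parallel curves, estimate each concentration by multiplying the standard's undiluted concentration by the ratio of harvest EC50 to standard EC50. Report confidence intervals and take the leading harvest forward to purification.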